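Dear colleague,

"The enzyme removed nothing, so there is no terminal galactose." That quick verdict on a zebrafish egg sugar chain can be wrong. Galactose attached to another galactose resists the usual bovine enzyme, even while ordinary controls digest well. Being present and being digestible are separate properties, which brings me to your project.

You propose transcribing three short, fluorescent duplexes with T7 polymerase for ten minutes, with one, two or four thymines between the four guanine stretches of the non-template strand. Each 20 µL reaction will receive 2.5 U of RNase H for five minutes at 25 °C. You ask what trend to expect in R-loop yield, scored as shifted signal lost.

You too would be counting by destruction across different structures, so anything stubborn drops out. Your equivalent of the capped sugar is an R-loop whose displaced strand forms a G-quadruplex. Expect the largest undercount with one thymine, probably because that fold is most stable. This could flatten or reverse the true trend.

Your resistance, though, is partial, depends on conditions, and varies among labs. Check it with time courses at 25 and 37 °C, and apply no fixed correction. Report both shifted bands as a fraction of the undigested lane. Before counting them, confirm that they sit above quadruplex-only DNA, that ITP plus GMP in place of GTP prevents both, and that 7-deaza-GTP plus GMP prevents just the slower.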